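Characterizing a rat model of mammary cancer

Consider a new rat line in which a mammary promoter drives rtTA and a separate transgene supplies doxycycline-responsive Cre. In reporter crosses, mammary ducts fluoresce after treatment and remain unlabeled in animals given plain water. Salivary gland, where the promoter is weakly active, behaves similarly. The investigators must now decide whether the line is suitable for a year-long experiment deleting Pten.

These observations are insufficient, because a Cre transgene can act where the promoter would never predict. In Pax8rtTA;TetOCre mice, for example, untreated thymic epithelium recombines despite a clean oviduct, making RB family inactivation lethal through thymic overgrowth.

The survey must therefore extend to organs that the intended mutation could damage. For Pten, include thymus, lymph nodes, thyroid and uterus. Section these from treated and never-treated rats, and calculate the labeled fraction within each vulnerable cell type. Whether this line leaks is unknown. Any labeling there warrants a small Pten pilot, with and without doxycycline, lasting the full year.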